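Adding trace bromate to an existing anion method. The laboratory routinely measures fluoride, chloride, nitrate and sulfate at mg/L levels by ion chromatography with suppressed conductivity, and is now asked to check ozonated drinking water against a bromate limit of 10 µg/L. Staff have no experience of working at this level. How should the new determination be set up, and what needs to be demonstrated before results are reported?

Set up a separate method using a high-capacity column such as an AS19, a hydroxide gradient starting near 10 mM and a 250 µL loop (for 4 mm columns). On a carbonate system, use an AS23. Calibrate from 1 to 25 µg/L with dedicated glassware. At sampling, add 50 mg/L ethylenediamine to prevent further bromate formation, then refrigerate.

Before reporting, demonstrate clean blanks, separation from chlorite and your highest chloride level, and quantification at 3 µg/L or lower. Seven replicate spikes in real water at that level and at 10 µg/L should give roughly 80–120% recovery, with RSD around 10% or better. With large injections, major anions can make trace peaks read low while clean standards pass. This varies between systems, so check your saltiest water and try a smaller loop if recovery is poor. Pass an independent standard and a proficiency sample, estimate uncertainty and check accreditation requirements.

If chloride interferes, use silver and hydrogen cartridges, or switch to post-column reaction with UV detection.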